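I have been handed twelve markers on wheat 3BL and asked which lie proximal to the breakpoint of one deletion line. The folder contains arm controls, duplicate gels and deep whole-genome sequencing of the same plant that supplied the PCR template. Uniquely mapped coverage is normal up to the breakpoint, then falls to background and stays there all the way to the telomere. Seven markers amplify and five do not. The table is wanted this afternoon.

I will call the seven proximal and the five distal. I would hesitate if the breakpoint rested on cytology alone, because PCR also finds supposedly deleted DNA surviving elsewhere in the genome. Line 1AL6 keeps some distal markers, and it takes a check of nested losses across several lines to expose that. But sequencing would pick up retained pieces wherever they sat, and this plant has none across the whole distal segment. A band therefore means what it normally means, and I can write up the table now.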